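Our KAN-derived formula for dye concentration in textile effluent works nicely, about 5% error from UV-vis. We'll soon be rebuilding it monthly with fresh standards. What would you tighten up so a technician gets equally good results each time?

The biggest improvement is to freeze the formula's form and have the technician refit only its coefficients. Retraining the KAN can produce a different equation from nearly identical data, and pykan's symbolic conversion can occasionally return a much worse one even with the same data and seed, so save your working formula at full precision now. Use a locked least-squares script that starts from the original values, with redundant constants merged so that the fit is stable.

Next, standardise the bench work. Use six to eight levels in duplicate plus blanks, including mixtures if dyes overlap, ideally in dye-free effluent or a matched salt background. Specify the cuvette, lamp warm-up, pH and time before reading, and correct for dye purity when the lot changes. Clarify samples the same way every time, preferably by centrifuging, since filters can adsorb dye. Dilute anything above about 1.5 absorbance units.

Give the technician a clear pass or fail using samples left out of the fit. Reasonable starting limits are low, middle and high checks from a separately weighed stock within 10%, average error near your present 5%, and spike recoveries of 90 to 110% in three real effluents. Spikes won't reveal background colour being counted as dye, so compare a few samples with an independent method such as HPLC quarterly. Have the script flag readings outside the calibrated range, where these formulas can misbehave badly.

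Before each refit, run the new standards through last month's equation and chart the bias. This stops a badly made stock from becoming the new calibration. After a sudden jump, remake the stock, then check the cuvette and instrument. If standards pass but effluents fail, suspect a change in the mill's dyes or auxiliaries. That is when you should revisit the model yourself, with PLS as a comparison.

Archive each month's spectra and coefficients, and run a blank and a check standard with every batch. For the handover, do one calibration independently on the same day and compare results on the same effluents. Any disagreement beyond normal repeatability usually points to a step you haven't written down.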